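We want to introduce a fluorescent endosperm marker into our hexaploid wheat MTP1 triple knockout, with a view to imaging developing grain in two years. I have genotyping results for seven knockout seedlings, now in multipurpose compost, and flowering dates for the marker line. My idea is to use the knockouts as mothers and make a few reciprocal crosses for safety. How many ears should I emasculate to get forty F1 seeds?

Change the growing conditions first, or no number of ears is likely to be enough. In this genotype, the zinc already in compost passes the stem nodes and damages carpels as well as pollen. Crosses in both directions can fail completely. Switching to soil with half the zinc is no solution, as plants there look healthy yet cannot self.

While they are still seedlings, wash their roots entirely free of compost and move them, with some wild-type siblings, to an equal-volume blend of sand and perlite. Feed three times a week through grain ripening with a balanced nutrient solution whose ZnSO₄ is cut to 0.005 µM. Just before anthesis, confirm that their pollen blackens in iodine. Cross a few ears and let their seed set determine the total, since this rescue has had little testing and only in one cultivar.

For insurance, also cross a sibling with one functional allele, which stays fertile in compost. The knockouts you eventually recover will need the same zinc restriction to make grain for imaging.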